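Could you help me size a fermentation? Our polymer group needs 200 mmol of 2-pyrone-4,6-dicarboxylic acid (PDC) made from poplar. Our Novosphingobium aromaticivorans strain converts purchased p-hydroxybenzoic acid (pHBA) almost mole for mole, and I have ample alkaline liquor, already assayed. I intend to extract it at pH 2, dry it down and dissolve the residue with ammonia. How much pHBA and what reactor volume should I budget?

Most people would divide the order by the yield on purchased pHBA and run the culture as concentrated as possible. Your residue, however, probably includes other acids and can need about four ammonium ions per pHBA. With so inhibitory a feed, you could miss over half the order.

Change the workup before booking a vessel. Extract twice with equal volumes of ethyl acetate at pH 5.5, then back-extract with portions of plain water until little pHBA emerges. Concentrate the water to about 75 mM and neutralize with ammonium hydroxide.

Measure R, the moles of ammonium per mole of pHBA. Final ammonium is roughly (R + b) × total pHBA concentration, where b is the net contribution from pH control, provisionally 0.6. Staying below about 100 mM permits only 20 mM pHBA when R is four, which means at least ten liters.

With R near one, budget 225 mmol in five liters, or 45 mM, with 50 mM glucose. Dose it so reactor pHBA stays under 20 mM. These limits are thinly supported, so confirm b and yield in a small culture first.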